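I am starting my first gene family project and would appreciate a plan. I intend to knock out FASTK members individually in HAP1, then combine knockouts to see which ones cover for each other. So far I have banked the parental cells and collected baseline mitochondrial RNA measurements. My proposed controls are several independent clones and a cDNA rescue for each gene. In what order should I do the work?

Every clone inherits whatever its parent was already missing, and wild-type HAP1 can be missing FASTKD2 expression. A FASTKD2 knockout would then look harmless, while every other single knockout would lack two members. Your clones and rescues could agree perfectly without exposing either problem. The evidence is mixed across laboratories, so start by finding out what you banked.

First, before buying guides, survey the entire family by RT-PCR and immunoblot. Examine mitochondrial preparations as well as whole cells, and include a mitochondrial loading control. Run cells known to express each member in parallel, with 143B serving for FASTKD2. If the control is also blank, fix the assay. Give this stage the most care, because it determines what every later comparison means.

Second, for any target you cannot detect, either work in cells that express it or introduce it and use empty vector as the comparison.

Third, if an untargeted member is absent, say so when reporting and discuss compensation only among those present. To isolate your target's contribution, supply the missing relative to both parental and edited cells, or repeat the deletion where both are expressed. A reduced knockout effect after restoration points to compensation. It is not established that missing FASTKD2 changes the other phenotypes.

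Fourth, blot your finished clones for the family and for processing factors such as MRPP1 and ELAC2. A relative that falls may add an indirect defect, and one that rises may mask a defect. Verify that rescue brings them back to baseline.

Fifth, examine singles and doubles one transcript at a time, distinguishing precursors from mature RNA. Averaging would hide opposing effects.

Finally, measure protein synthesis, because even a severely depleted mRNA may still yield normal output.

Should all six members be present, with the untargeted ones stable after editing, you can read your single knockouts as originally planned.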